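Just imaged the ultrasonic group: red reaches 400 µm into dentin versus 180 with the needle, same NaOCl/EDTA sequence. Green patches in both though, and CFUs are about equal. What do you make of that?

My best bet is that ultrasonics drove the irrigants deeper and much of the red is stained dentin. NaOCl, especially with EDTA, erodes the matrix, which probably then retains dye even without bacteria. Green patches and similar CFUs suggest survivors in both groups, so I wouldn't call 400 µm a killing depth or trust red/total ratios.

1. Run sterile dentin through both protocols and image it stained and unstained. Matching red depths would confirm an artifact, with the unstained pieces separating autofluorescence from dye binding.
2. Look at high magnification. Dead bacteria should be discrete cells, whereas stained dentin gives continuous tubule outlines or haze.
3. If sterile dentin stays dark, your CFU sampling may be missing real deep killing, especially with paper points. Neutralize with thiosulfate and culture shavings by depth, particularly from 180 to 400 µm.

Those counts are also your fallback if the red proves unusable. To limit background in future, keep NaOCl out of specimen preparation.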